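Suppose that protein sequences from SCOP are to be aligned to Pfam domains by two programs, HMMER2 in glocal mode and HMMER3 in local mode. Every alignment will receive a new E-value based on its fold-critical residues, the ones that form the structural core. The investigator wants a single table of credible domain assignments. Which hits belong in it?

Each program needs its own admission threshold. After this rescoring, HMMER3's wrong hits look more significant than HMMER2's. With permissive reporting, a common cutoff of 0.1 lets through about four-fifths of the former and half of the latter. To pass equal fractions, expect HMMER3's cutoff to be roughly 100 to 1,000 times stricter.

Begin by choosing an error target, either a fraction of wrong hits passing or a number per query. The choice matters because HMMER2 reports about three times as many wrong hits.

Next, search a few hundred sequences of known superfamily with both programs, using the intended settings, and rescore them. Map each superfamily to all its Pfam models and class hits to other models as wrong. Examine the strongest of these, since a true relative counted as an error would push the threshold too low. For a series of cutoffs, tabulate the fraction of wrong hits passing, wrong hits per query and right hits lost.

Filter each program's output at the loosest cutoff that meets the target, and then combine the survivors.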